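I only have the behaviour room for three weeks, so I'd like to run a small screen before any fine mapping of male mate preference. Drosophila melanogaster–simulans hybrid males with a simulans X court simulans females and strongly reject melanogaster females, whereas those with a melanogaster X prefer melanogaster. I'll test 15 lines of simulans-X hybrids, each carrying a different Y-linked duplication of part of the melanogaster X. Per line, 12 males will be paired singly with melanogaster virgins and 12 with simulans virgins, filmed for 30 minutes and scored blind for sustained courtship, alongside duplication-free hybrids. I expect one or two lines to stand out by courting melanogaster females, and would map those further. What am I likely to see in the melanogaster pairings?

The screen requires 15 × 24 = 360 pairings plus controls, or somewhat over 180 hours of single-pair footage. With several chambers filmed at once, that fits into three weeks. A duplication might make males generally sluggish, but the simulans pairings would reveal this, and blind scoring covers observer bias.

The next matter is whether a duplication recreates the genotype that prefers melanogaster. The two original hybrids each have a single X, so changing from one to the other both adds melanogaster alleles and removes simulans alleles. A Y-linked duplication only adds. Every test male retains a complete simulans X, and carries both species' alleles across the duplicated segment. A line can therefore stand out only if its melanogaster segment acts in the presence of the simulans copy, and the original comparison says nothing about that dominance.

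The nature of the behaviour gives reason for doubt. Simulans males are actively inhibited by the melanogaster female pheromone 7,11-heptacosadiene. If the simulans X confers that aversion on the hybrids, the alleles responsible remain in all 15 lines, and an added segment must override them. Moreover, the effect of a whole X may be spread over several loci, of which any one duplication supplies only a fraction. A clear switch requires a region that is covered by the panel, has a large effect alone and is at least partly dominant. That is possible, but none of the three is established.

Partial effects would be hard to recognise with 12 males. For illustration, if the background courtship rate were 10%, a given line would show three or more courters about 11% of the time. Across 15 lines, one or two would reach that level by chance, which closely resembles the hoped-for result.

The likeliest outcome is thus little or no sustained courtship of melanogaster females in any line, much like the duplication-free hybrids, with scattered courters and continued courtship of simulans females. Such a result would not exclude any segment from involvement. The three weeks are best treated as a test for a dominant, large-effect region only, with the last few days reserved for retesting any apparent standout using fresh males before fine mapping is planned around it.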